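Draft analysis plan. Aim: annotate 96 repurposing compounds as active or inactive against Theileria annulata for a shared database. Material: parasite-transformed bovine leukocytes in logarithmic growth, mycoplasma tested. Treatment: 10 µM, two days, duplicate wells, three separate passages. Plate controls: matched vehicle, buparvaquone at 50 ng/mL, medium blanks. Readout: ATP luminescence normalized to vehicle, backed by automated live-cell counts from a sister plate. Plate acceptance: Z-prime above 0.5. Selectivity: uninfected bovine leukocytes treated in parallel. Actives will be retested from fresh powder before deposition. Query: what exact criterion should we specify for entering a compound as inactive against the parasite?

What does this assay actually measure? The ATP comes mostly from bovine cells, and the counts are bovine cells too. Their agreement guards against luciferase artefacts, but neither observes the parasite. Could host toxicity mimic activity? Yes, though the uninfected cells help there. My larger concern is the negatives, which nobody retests.

Could the parasite be harmed while its host keeps growing? Transformation depends on the schizont, so rapid killing should slow the culture. Buparvaquone and a good Z-prime show that this kind of effect is detectable. But what if a compound only blocks parasite replication? The schizont has many nuclei and could keep driving host division while its own nuclear number falls. Two days allows only a few host divisions. ATP and cell counts could stay normal while the parasite is being diluted away. Slow drugs, including those aimed at the apicoplast, could also be missed. A repurposing set may well contain such compounds.

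Would three passages or a stricter cutoff help? No, they would only make the same miss more reproducible. I am confident about this gap, though I cannot say how many compounds fall into it.

So I would let no ATP or cell count threshold establish inactivity against the parasite. Compounds retaining at least 80% of vehicle on both readouts should be entered as "no effect on infected cell growth at 10 µM over 48 hours; parasite activity undetermined."

For "inactive at 10 µM," I would require direct schizont staining after about six days, with compound renewed and cultures kept growing. Both the infected fraction and parasite nuclei per host cell must remain at least 80% of vehicle in all three passages, with buparvaquone clearly reducing parasite burden. That 80% is a working convention to fix beforehand.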